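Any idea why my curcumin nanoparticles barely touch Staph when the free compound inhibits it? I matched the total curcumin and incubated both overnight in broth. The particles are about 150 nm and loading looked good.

Most likely the curcumin is staying inside the particles. Matching the total doesn't match the free concentration, and such a hydrophobic compound often prefers its carrier to broth. Intact 150 nm particles won't cross the Staph cell wall, and whatever leaks out slowly may degrade before reaching an inhibitory level.

To check, incubate particles in sterile broth at 37 °C, spin them down hard at 0, 2, 6 and 24 hours, and measure curcumin in both fractions by HPLC, or by absorbance near 425 nm after solvent extraction. If most remains in the pellet, release is the problem. Try a higher dose, then a faster-releasing carrier, such as lower molecular weight polymer or micelles. A cationic coating such as chitosan can also help by holding particles against the cells.

If the total is low even at time zero, you're dosing less than you think. Loading calculated from the supernatant can count precipitated curcumin as encapsulated, so assay dissolved particles directly. Visible sediment or a size increase in broth points instead to aggregation, which calls for more stabiliser.

In the next run, include empty particles alone and with free curcumin, as lost activity in that mixture means the carrier soaks it up. Keep everything in the dark, and confirm with colony counts, because particle turbidity can hide real inhibition.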